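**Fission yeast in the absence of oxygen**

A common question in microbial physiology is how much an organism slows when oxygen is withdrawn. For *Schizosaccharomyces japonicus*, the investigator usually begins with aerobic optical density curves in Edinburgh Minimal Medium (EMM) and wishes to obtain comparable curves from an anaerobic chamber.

Because hopanoids stand in for its sterols, this species grows anaerobically without a sterol supply. In EMM at 37 °C, it may hardly slow at all. That outcome is not reported everywhere, however, and the discrepancy remains unexplained. EMM therefore requires a local pilot at the intended temperature.

Simply moving a flask into the chamber is inadequate, since even the obligate aerobe *S. pombe* divides a few times after transfer. Instead, an aerobic overnight grown at 30 °C seeds an anaerobic preculture in the same medium, purged of oxygen. At the end of exponential phase, this seeds the flasks to be measured.

Run EMM and yeast extract with supplements (YES) under both atmospheres, including *S. pombe* to reveal stray oxygen. When *S. japonicus* fails only in anaerobic EMM, change the medium. The tested options are YES and amino-acid-free yeast nitrogen base containing glucose (2%), potassium hydrogen phthalate (14.7 mM), disodium hydrogen phosphate (15.5 mM), adenine (93.75 mg/l), and uracil, histidine and leucine (75 mg/l each).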